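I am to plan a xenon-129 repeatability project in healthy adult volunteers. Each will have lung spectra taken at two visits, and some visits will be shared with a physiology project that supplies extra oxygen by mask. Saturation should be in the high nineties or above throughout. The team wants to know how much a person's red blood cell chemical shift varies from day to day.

The peak I will be measuring comes from xenon dissolved in pulmonary red cells, and its position depends on their oxygenation. For human blood it moves upward with saturation, which tempts me to regard all these nearly saturated visits as alike.

But I know of a case where that reasoning fails. In healthy ventilated pigs, raising oxygen from 40% to 100% lowers the shift by around 2 ppm while arterial saturation stays full. Whether people show any movement beyond full saturation is not established, so I can import neither that size nor that sign. If they do, I would be counting an oxygen response as daily variation.

To find out, I would request an approved sequence of lower, higher and again lower oxygen, with both levels saturating, the same inflation and no prior contrast. I would need arterial oxygen pressures, including confirmation of the return to baseline. A reversible change in the red cell to membrane spacing would justify a human calibration against pressure.

For the repeatability estimate itself, I will book both of each volunteer's scans on the same breathing gas.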